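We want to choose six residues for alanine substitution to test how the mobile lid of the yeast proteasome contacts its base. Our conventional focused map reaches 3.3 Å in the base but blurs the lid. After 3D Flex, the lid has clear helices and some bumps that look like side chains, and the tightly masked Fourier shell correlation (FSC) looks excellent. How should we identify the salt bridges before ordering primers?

Most people would build those side chains and measure distances. However, both half-maps share one deformation model, and tight masking can hide overfitted background noise. First compare unmasked FSCs for both reconstructions, using unfiltered halves. If only 3D Flex shows a high-frequency plateau or rise, distrust detail from its onset onward. Provided the lid's local resolution is clearly coarser, filter to that and fit a known lid structure with restraints. Refine the whole model against the conventional map, keeping reference restraints. Then choose substitutions across the contact surface, treating individual salt bridges as untested guesses.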